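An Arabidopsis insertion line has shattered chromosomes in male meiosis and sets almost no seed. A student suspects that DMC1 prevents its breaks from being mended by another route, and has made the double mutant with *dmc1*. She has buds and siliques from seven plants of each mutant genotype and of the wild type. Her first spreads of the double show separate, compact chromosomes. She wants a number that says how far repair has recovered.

A fragment appears in a spread only when a chromatid is broken and its pieces have moved apart. While sisters are joined, cohesion can probably hold those pieces together, and some cohesion lasts until anaphase II. The procedure follows from this.

1. Let D be the fraction of damaged cells, and v the chance that damage is visible at a given stage. The observed fraction is roughly F = D × v. A low F in meiosis I can therefore mean either good repair or poor visibility.
2. F best approximates D once sisters separate. Arabidopsis meiocytes get that far despite damage, so the deciding cells are those in anaphase II to early telophase II. Gather about 50 or more per genotype across several plants. Metaphase II still has joined sisters and must be kept apart.
3. F stops rising once every cell has a fragment. To detect partial repair, record fragment numbers, bridges and severity in all four genotypes.
4. Score metaphase I and anaphase I individually for univalents, tangles, bridges and fragments. Whole univalents segregate randomly, so unequal groups do not count as damage.
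5. Compute F = fragmented cells / cells scored for each plant and stage. Compare the double with both singles, with plants as replicates. If F(anaphase II) − F(anaphase I) exceeds the same difference in *dmc1*, hidden damage is likely.
6. Even perfect repair leaves random segregation. Seeds per silique should thus approach the low *dmc1* value under full rescue.
7. An absence of breaks would also lower D. Restored repair therefore requires both evidence of break formation and a late F near that of *dmc1*. A late F near one means repair remains defective, although some breaks may have healed.
8. If an improvement depends on recombination, also removing RAD51 or XRCC3 should reverse it.

Masking by cohesion has not been tested directly, and unresolved chromatid links may also break. No borrowed value of v can correct early counts, so she must measure both divisions herself.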